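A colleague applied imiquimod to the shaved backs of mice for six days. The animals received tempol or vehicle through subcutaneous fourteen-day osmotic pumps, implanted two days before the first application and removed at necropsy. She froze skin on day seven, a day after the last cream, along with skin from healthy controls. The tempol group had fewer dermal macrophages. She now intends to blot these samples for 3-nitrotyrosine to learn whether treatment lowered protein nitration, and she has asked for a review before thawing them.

These samples suit her question, and she should go ahead.

Routine endpoint skin can mislead when tempol is given as a daily injection. The drug is short-acting, and 3-nitrotyrosine can fall within half an hour of a dose and return to diseased levels by the following day. With that regimen, skin should be taken about 30 minutes after an injection. Her pumps, however, were still well within their delivery period at necropsy. The mice had no drug-free gap in which the signal could rebound, and the day since the last cream is irrelevant to tempol delivery. She needs neither an extra injection nor a new cohort.

The ordinary procedure applies.

1. Keep the skin frozen until extraction, then homogenize it in 2% SDS buffer containing protease inhibitors.
2. Measure protein with a detergent-compatible assay and load about 50 µg per lane. Put healthy, diseased vehicle and diseased tempol samples on each gel so that differences between membranes do not masquerade as treatment effects.
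3. Transfer, probe for 3-nitrotyrosine and take an unsaturated image.
4. Integrate each entire lane, since the modification occurs on many proteins, and normalize to GAPDH or another stable loading control.
5. Establish that diseased vehicle skin gives more signal than healthy skin. Without that increase, there is no disease-related nitration for the blot to show being suppressed.
6. Compare the two diseased groups, counting each mouse as one replicate.

A lower signal would support reduced nitration during tempol infusion, although it would not identify the nitrating agent. An unchanged signal would mean that this semiquantitative assay detected no reduction at this infusion rate, and she should not explain it away as the drug having worn off. Either result can be reported alongside the macrophage counts.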